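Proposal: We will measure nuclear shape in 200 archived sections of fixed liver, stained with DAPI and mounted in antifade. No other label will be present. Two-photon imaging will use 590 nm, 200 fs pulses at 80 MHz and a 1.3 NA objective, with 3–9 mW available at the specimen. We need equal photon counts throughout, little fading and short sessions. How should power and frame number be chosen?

Review: Bleed-through from other stains is the obvious concern, but DAPI is your only label.

The open choice is more troublesome, because it will probably be settled by a rule of thumb from different subjects. Such rules predict that newcomers will behave like the originals. In behavioural work, planning on the number of marbles that ordinary mice bury fails for mothers with pups, who bury almost none, leaving a drug nothing to reduce.

Here the inherited expectation is that bleaching rises with power cubed and signal with power squared. You would conclude that 9 mW triples the bleaching per image, choose 3 mW, and spend several times longer scanning for little benefit.

DAPI under these conditions has a bleaching exponent above 1 but no higher than 2, and a signal exponent of about 1.7 before saturation. Tripling power should accelerate fading 3–9 times while cutting frames up to 6.5-fold, leaving bleaching per image roughly unchanged. This is a calculation from limited data, with no known mechanism, and saturation above about 7 mW could raise the cost to 1.8 times.

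Please add a pilot in your own mountant at 3, 5, 7 and 9 mW, using fresh fields. Calculate fading rate divided by signal per frame, adopt the fastest acceptable power, and confirm that nuclear shapes agree at matched counts.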